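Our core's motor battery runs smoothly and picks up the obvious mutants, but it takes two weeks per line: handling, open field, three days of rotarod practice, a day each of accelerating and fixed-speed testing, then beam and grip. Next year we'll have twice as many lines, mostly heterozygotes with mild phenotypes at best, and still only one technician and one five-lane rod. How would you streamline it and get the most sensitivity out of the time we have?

I'd drop the rotarod practice days and the separate fixed-speed day. Even a few sessions, given equally to both genotypes, may let mild mutants catch up, and the learning curve is informative in itself.

Handle briefly the week before. Run open field and grip on Monday, then three accelerating trials daily on Tuesday and Wednesday (4 to 40 rpm over five minutes, 15-minute rests). Train on the beam Thursday and film Friday's test on 12 and 6 mm beams, since foot slips often reveal what the rod misses.

Use 12 to 15 mice per genotype with littermate controls, score blind, and model individual trials with sex and weight included. Subtle effects will need more animals, so reserve larger cohorts and fixed speeds for promising lines. Run those fixed speeds first, in mice new to the rod, since accelerating trials count as practice too. Before switching, confirm that the short battery detects your mildest known mutant.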